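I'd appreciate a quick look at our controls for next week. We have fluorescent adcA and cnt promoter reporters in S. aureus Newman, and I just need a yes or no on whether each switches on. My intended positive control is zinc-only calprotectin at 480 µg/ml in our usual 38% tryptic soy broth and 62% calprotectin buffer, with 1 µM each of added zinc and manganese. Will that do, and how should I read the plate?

That control will do the job. Under these conditions, wild-type calprotectin and both site variants induce both promoters, so any of them can show that a reporter responds.

The choice of protein matters when a variant is used to judge an importer's contribution against native calprotectin. In this medium, a Newman adcA mutant grows less well than its parent with the zinc-only protein, whereas wild-type protein reveals no detectable defect. Each protein sets up a different metal environment. You only need to see a signal turn on, however, and that answer is the same with all three.

Grow each reporter with and without the variant, and include matching wells of a strain lacking the fluorescent reporter for background. Read fluorescence and optical density together. After subtracting medium blanks, divide fluorescence by density and subtract the corresponding background value. Then compare treated with untreated wells, using your normal rule for calling a reporter on.

Write the variant's name on the plate map and go ahead with the control you have chosen.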